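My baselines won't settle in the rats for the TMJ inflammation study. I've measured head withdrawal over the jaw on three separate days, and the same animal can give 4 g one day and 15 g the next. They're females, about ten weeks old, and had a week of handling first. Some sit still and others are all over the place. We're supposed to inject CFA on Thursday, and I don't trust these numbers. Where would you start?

I'd start with how settled the rats are during testing. A week of handling doesn't accustom them to the holder or a filament near the face, and both fidgeting and freezing distort thresholds. Postpone the CFA unless they stabilise, since you can't redo baselines afterwards.

1. Give them 15 to 20 minutes daily in the actual setup for three to five days, after 30 minutes in the room, with some dummy approaches. Test only when they are still, alert and not grooming.
2. Standardise the stimulus with one tester, one time of day and a marked spot over the joint, clipped at least a day earlier. Avoid the whiskers, press perpendicularly for one to two seconds, and leave 30 seconds between trials. Count only brisk withdrawal or face wiping after contact.
3. Consider oestrous stage last, as it is unlikely to explain a fourfold swing. Take any smears after testing.

For a quick check, video six rats twice, an hour apart. Disagreement within the day points to behaviour or technique, while agreement suggests something changing between days.

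I'd inject once two or three consecutive sessions agree within about one filament step, then balance groups by baseline. If Thursday is fixed, habituate daily until then, inject only the stable rats, and add meal duration or food intake as a second readout.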